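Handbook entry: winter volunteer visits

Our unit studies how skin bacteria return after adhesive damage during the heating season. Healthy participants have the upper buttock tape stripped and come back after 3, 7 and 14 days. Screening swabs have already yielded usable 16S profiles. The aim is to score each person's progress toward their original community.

1. Check 0, 5, 10 and 15 strips against blanks by qPCR, and adjust the counts below, because labs report differing results.
2. Collect the deep baseline at about 10 strips. By 15, bacterial DNA is generally undetectable, so a fresh wound reference would make recovery look falsely poor.
3. Give the 0-, 5- and 10-strip baselines their own patches on one buttock, since swabbing may mix layers.
4. Wound three patches on the other buttock with 15 strips each. Sample one per visit, so that regrowth stays undisturbed.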